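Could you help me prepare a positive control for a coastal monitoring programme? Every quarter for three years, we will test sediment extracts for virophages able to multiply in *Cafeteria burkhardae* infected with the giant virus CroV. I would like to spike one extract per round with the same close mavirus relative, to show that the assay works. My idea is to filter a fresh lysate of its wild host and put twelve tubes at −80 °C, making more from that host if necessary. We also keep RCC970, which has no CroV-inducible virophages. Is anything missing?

Virophages of this group have no infectivity left once the free particles have been frozen and thawed, so your control would fail even when the assay was working. Fresh wild-host lysates would not give you a constant control either, because their virophage composition shifts from one infection to another. Store the isolate integrated in cloned cells, and make particles each quarter.

1. Pass fresh lysate through a 0.22 µm filter twice to remove CroV. If the titre is low, first amplify as in step 6.
2. Inoculate RCC970, adding no CroV. Allow a week for integration, moving 1 mL into 20 mL of fresh medium every second day.
3. Use qPCR to pick cultures with 0.1–0.3 virophage copies per host genome. At that level, few cells should hold more than one.
4. Dispense 0.3 cells per 200 µL well and grow for a week. Screen for the virophage polymerase B gene and cryopreserve positive clones, with plenty of spare vials.
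5. For recovery, grow a thawed clone and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. When at least 90% of cells are dead, filter twice as before.
6. Expect a low yield, and amplify once in unmodified RCC970, using virophage at MOI 0.01 or lower and CroV at MOI 0.1. Filter again. As a rule of thumb, hold this at 4 °C and use it within two weeks.
7. Test the entire route from a frozen vial in replicate, with CroV-infected unmodified RCC970 as the negative control. Sequence the product and check that it multiplies only when CroV is present.

Your isolate has to both integrate and reactivate for this to succeed, so keep it growing until step 7 is passed. Repeat that test occasionally, in case the vials become harder to recover with age. Then choose one verified clone and prepare every quarter's spike from it.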